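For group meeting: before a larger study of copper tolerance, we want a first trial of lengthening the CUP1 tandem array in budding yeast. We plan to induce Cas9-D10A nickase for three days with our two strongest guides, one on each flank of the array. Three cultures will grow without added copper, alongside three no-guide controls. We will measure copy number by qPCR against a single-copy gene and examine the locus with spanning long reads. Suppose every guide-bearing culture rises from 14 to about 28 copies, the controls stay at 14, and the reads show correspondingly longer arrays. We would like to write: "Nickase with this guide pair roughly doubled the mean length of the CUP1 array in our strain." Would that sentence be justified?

Let's see what else could give you 28 copies. On its own, qPCR can't distinguish a longer array from an extra chromosome VIII or from repeats sitting on excised circles. But a read anchored in both unique flanks measures the array itself, and neither alternative would make that longer.

Could the reads favour one group? With a repeat of about 2 kb, you're comparing roughly 28 kb with 56 kb, and longer molecules are harder to span. That would tend to understate the expansion. It also helps that qPCR doesn't share this bias and agrees on the size of the change. A few enormous arrays could pull up the average, but your sentence claims only a mean.

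Then I wonder whether the cultures differ in anything besides the guides. Arrays can change spontaneously, but the no-guide controls go through the same three days and stay at 14, while all three guide-bearing cultures double. There's no added copper to favour rare long arrays. Nicking could slow growth or favour some survivors, but any resulting shift would still be a consequence of the treatment, and you aren't claiming a mechanism or a rate per generation.

The two guides might not contribute equally, either. One could do all the work while the other does nothing, or even promotes contraction. That would matter if you said both nicks were needed, or that any flanking guides would work. You only say what this pair did in this strain, which is exactly what you are testing, so single-guide cultures wouldn't change the wording.

So yes, if the results come out as you describe, the sentence is justified. Run the trial as planned.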